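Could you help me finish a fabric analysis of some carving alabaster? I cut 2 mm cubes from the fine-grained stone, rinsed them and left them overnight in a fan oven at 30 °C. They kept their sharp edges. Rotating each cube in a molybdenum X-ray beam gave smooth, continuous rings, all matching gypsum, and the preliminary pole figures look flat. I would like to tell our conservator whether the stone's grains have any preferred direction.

Calculate the final pole figures for several reflections, with your normal background and absorption corrections. If they stay flat in every cube, report that the sampled stone has no detectable preferred orientation.

Pieces this large can mislead after dehydration at around 100–150 °C, when water held inside seems to dissolve gypsum and deposit randomly oriented bassanite. Yours dried at 30 °C and are still entirely gypsum, so no structural water was released to rebuild them. The rings describe the stone's original grains, and you can use the cubes as they are.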